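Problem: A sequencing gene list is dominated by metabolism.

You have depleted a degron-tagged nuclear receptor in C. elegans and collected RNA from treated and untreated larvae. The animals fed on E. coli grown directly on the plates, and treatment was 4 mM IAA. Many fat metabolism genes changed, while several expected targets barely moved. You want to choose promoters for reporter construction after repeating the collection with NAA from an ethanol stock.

Bacteria grown on 4 mM IAA may provide less food, putting hunger responses on your list. Ethanol-dissolved NAA is unlikely to help, since both yield weaker lawns than aqueous K-NAA, the potassium salt. Evidence is limited, so check equally seeded plates.

Control formulation and solvent even when the active ion matches. Before choosing promoters, measure a few candidate transcripts on both IAA and K-NAA, alongside matched solvent plates and untagged larvae. Include the targets that barely moved, because these auxins can give different outcomes and neither is uniformly superior.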